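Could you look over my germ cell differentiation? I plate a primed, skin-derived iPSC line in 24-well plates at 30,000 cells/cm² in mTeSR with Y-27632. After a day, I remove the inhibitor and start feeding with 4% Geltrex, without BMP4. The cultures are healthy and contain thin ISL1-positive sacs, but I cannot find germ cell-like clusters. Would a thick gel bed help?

A gel bed will not help, but earlier Geltrex should. Waiting a day favours amniotic or epiblast-like cysts alone, whereas an early overlay gives amnion-like cells together with the germ cell-like cells they induce.

Two hours after plating, change to mTeSR containing cold-mixed 4% Geltrex and 10 µM Y-27632. Drop the inhibitor at 24 hours from plating, and keep supplying fresh overlay daily. Look for a few percent TFAP2C/SOX17/NANOG-positive cells on day 3. The ideal interval is uncertain, so compare 2, 12 and 24 hours in your line.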